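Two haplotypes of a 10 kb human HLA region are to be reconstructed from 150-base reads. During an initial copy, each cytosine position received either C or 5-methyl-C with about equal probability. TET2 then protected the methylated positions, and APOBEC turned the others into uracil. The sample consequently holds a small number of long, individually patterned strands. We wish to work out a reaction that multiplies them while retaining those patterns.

Most people would first try ordinary dNTPs, since uracil templates A and protected cytosine templates G. That argument establishes faithful copying but says nothing about yield, which can be negligible at this length. Now observe that 5-methyl-C also pairs with G, and no further deamination follows. Adding it therefore preserves every pattern, and in practice it can rescue amplification. Borrowing the initial ratio gives 100 µM 5-methyl-dCTP, 100 µM dCTP and 200 µM of each remaining nucleotide, with a compatible uracil-reading long-range polymerase. The rescue rests on limited observation, so verify it against an unsupplemented reaction.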